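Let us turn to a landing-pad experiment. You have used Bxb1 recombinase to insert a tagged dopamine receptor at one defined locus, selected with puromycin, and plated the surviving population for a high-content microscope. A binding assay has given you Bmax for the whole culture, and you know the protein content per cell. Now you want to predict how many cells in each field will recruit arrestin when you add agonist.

Image the receptor itself before you choose a distribution for it. Find the cells by their nuclei, because software that finds them by receptor staining will miss the negatives. Set your threshold on parental cells, and stain the compartment your ligand reaches. Then subtract background and rescale the intensities so that their average is 0.602 times Bmax in femtomoles per milligram times picograms of protein per cell. Sample your model cells from those values.

Why bother, when every insert went to the same address? Because puromycin tested only for resistance. Depending on the receptor, the survivors may look alike, or they may run from blank to brilliant, and we have little evidence for predicting which. Suppose half are blank. The others then carry twice the average, and a uniform model describes neither group.

If you must model first, keep the mean fixed and try none, a quarter and half of the cells negative, with coefficients of variation from 35 to 150 percent among the rest. If those what-if cases lead to different conclusions, your prediction has to wait for the microscope.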